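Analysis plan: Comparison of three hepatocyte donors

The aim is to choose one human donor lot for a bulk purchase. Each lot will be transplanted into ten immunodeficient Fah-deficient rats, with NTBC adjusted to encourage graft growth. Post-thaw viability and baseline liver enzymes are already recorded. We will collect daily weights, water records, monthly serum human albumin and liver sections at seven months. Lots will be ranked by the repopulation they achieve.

Host conditions. The ranking requires recipients to survive comparable injury. Restoring NTBC upon weight loss would give unequal exposure and few survivors, because weight is an unreliable guide to liver damage in rats. All groups will therefore share one calendar: 0.2 mg/L for seven days, then 5 mg/L for four, repeated from a week before transplantation. Each rat will receive retrorsine (30 mg/kg intraperitoneally) two weeks before its 2.5 million intraportal cells.

Verification. Because this regimen rests on little evidence, we will first check survival, ALT, AST and fibrosis over repeated cycles in untransplanted colony mates.

Deviations. Weight loss and clinical signs may prompt early rescue or euthanasia. Extensions are prohibited, as nine-day phases can be fatal to around half a cohort. Every shortened or overrun phase will be logged by donor.

Outcomes. The primary outcome is each rat's human-marker-positive fraction across whole sections of three lobes, supported by its albumin trajectory. Deaths and stalled grafts will be reported beside each estimate, so that no lot is judged only on its best survivors.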